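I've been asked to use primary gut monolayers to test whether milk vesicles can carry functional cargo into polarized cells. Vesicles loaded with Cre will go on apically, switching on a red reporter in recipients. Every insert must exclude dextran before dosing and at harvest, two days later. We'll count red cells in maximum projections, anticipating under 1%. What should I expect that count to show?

Most people would worry about leakage to the basolateral side, but dextran exclusion at both ends makes that unlikely.

What bothers me is that the measurement is deeper than the layer I care about. Anything just above or below a thin target then gets attributed to it. Fluorescence measurements of surface receptors suffer from this, because the focus reaches into the cytoplasm and internal receptors are counted as surface ones.

My thin target is the polarized sheet, and the extra depth may hold unpolarized cells sitting on it. They'd meet the vesicles first, perhaps with receptors that polarized cells keep underneath. So I suspect that the count will run high, and it could be above zero with no entry into the sheet at all. The evidence for this artifact comes from a different system, so I can't predict its size.

Neither a good seal nor tidy junctions would reveal those cells, and picking the highest plane would favour them. I'll keep the confocal stacks unflattened, with nuclei, ZO-1 and E-cadherin stained, and examine each red cell in XZ and YZ. Those sharing the junctional belt go in one column, and those above it in another. Because a true recipient might have been squeezed out, I'll check untreated inserts, earlier harvests and apical washes before calling that second column an artifact.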